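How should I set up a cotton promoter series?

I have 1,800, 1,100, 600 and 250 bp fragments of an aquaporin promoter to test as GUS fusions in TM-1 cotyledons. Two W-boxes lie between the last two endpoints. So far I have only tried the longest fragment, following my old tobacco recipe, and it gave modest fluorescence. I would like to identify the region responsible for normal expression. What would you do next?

Use LBA4404 for the whole series, then confirm the 600 versus 250 bp comparison in EHA105 with 0.01% Tween 20.

Tobacco recipes usually call for GV3101, which can forfeit around nine tenths of the available signal in cotton. Your shorter fragments could then seem inactive. LBA4404 also beats EHA105 by something like fourfold, but it triggers a greater wound response. Losing the W-boxes might therefore lower GUS simply because the fragment no longer responds to infection.

At the bench, proceed as follows.

1. Make sure your GUS contains an intron, so bacteria cannot contribute activity. Prepare a promoterless control in each strain you use.

2. Make half-strength MS at pH 5.8 with 3% sucrose and 165 µM acetosyringone, and bring the cells to OD600 0.8–1.0 in it.

3. After a brief degassing, add Tween 20 to 0.01% and treat every seedling alike. Silwet L-77 at 0.03–0.05% boosts expression but also wound transcription, so save it for when readings remain too low. The additive amounts were developed for EHA105, so check that they suit LBA4404.

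4. Run the full-length and weakest fragments first, harvesting on days three, four and five. Adopt whichever day gives the weak one the clearest margin over background without unhealthy tissue.

5. Collect three or more separate seedlings for each fragment. Slices of one cotyledon count only as technical replicates. Report 4-MU formed per minute per milligram of protein, less the promoterless value.

6. Run qRT-PCR for the wound marker GhWRKY40 and the reference GhUBQ7. Subtract reference Ct from marker Ct, then subtract the untreated difference from the inoculated difference to obtain ΔΔCt. Fold induction equals 2^(−ΔΔCt).

Support for the size of these strain effects is slim, so let your pilot guide you. If you later change species or tissue, test all three strains again for expression and wounding, because their order can change.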